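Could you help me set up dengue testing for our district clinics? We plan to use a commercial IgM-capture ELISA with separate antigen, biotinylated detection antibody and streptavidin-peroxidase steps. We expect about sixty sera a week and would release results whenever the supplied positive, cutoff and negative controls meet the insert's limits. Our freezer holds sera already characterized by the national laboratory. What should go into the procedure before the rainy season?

Releasing on the insert's limits alone could send out negative reports for patients who have dengue IgM. A patient's signal needs capture antibody, specific IgM, antigen, detection antibody and streptavidin-enzyme. In the original Abcam chikungunya kit, the controls give signal without antigen or detection antibody, and they pass even when weak detection antibody turns essentially every true positive negative. Your dengue controls may share that blind spot.

1. Put an independently confirmed dengue IgM serum from your freezer on every plate. This matters most. Unless it reads positive, hold all negatives, however good the kit controls look, and repeat them with another lot or assay. A weak but reliably positive serum is likely your best choice.

2. Before using the kit, and after any change of lot or component, test several known positives from weak to strong. A single serum can pass in a kit that misses over half of true positives. Eight to ten known sera, including a negative, make a workable screen, although a sensitivity estimate needs more.

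3. Find out what the supplied controls monitor. Run them beside a confirmed weak positive under three conditions: with all reagents, without antigen, and without detection antibody. A control that stays colored when the serum goes blank cannot warn you about the omitted reagent. One that loses its signal does monitor that step.

4. If a lot fails and you have a working one, you can trace the fault by substituting the good reagents one at a time. Look for the substitution that brings back the serum's signal.

Write the release rule this way: a negative leaves the laboratory only if its lot has detected the weak-to-strong positives, and both the kit controls and your own dengue serum have passed in that run.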